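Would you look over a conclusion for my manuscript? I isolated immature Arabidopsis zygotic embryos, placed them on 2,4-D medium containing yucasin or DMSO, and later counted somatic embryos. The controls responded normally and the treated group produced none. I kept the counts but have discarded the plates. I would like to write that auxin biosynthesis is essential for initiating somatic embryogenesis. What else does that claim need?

It needs evidence that the treated explants lived. Going straight from dissection onto yucasin can kill them all, and your DMSO group cannot rule that out. Without survival records, report this result as inconclusive and repeat it with an inhibitor-free first day.

Start all the bent-cotyledon embryos on solid B5 with 4.5 µM 2,4-D and 2% sucrose. The next day, transfer every group to that medium with 0, 50, 100 or 150 µM yucasin, all at 0.1% DMSO. Add a directly plated group too, since the lethality has been described only briefly and is worth checking. Photograph the plates regularly and score survival and growth in their own right. At two weeks, switch to half-strength MS with 1% sucrose and no 2,4-D, then count after another week.

Draw conclusions only from doses that leave explants alive, where your complete block may turn out to be a partial reduction. Before writing "initiating", also follow a WOX2 reporter over days 5–9. Signal that emerges and then disappears would favor a role in maintaining embryo identity.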